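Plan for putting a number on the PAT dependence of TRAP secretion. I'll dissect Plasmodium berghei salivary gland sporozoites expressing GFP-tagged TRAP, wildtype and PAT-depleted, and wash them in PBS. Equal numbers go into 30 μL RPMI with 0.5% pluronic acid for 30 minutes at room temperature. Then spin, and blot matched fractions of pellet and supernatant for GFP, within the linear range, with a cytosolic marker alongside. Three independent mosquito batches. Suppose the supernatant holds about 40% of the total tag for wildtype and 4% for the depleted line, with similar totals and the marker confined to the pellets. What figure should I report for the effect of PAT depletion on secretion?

Let's start with what each lane measures. We have matched fractions, a linear signal and similar totals, so we can compare the share of tag released without confusing it with expression. The cytosolic marker stays in the pellets, which argues against lysis or carried-over parasites supplying that 40%.

Now we might worry that pluronic acid activates sporozoites less well than albumin, or harms them. To undermine the comparison, it would have to leave us measuring mostly background or selectively damage the depleted line. But wildtype releases 40% of its tag in half an hour, which is substantial activity, and neither line shows leakage. Both receive the same mild surfactant. Albumin might change the absolute percentages, but we have no reason to think the medium has created a tenfold difference.

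Next, we should ask whether the tag follows the secreted protein. TRAP reaches the surface from micronemes and is then cleaved, releasing its ectodomain. A tag on the cytoplasmic tail would stay behind, but our abundant supernatant signal without lysis indicates that this tag travels with the released material. We are still measuring delivery and shedding together, so assigning the defect specifically to microneme fusion would take surface staining. That limits the mechanistic claim without changing the measured release.

So we divide 4% by 40% and get 0.10. We should report that PAT depletion reduces TRAP secretion into the supernatant by about 90%, or tenfold, from 40% to 4% of total tagged TRAP over 30 minutes at room temperature in RPMI with 0.5% pluronic acid. We calculate that ratio within each mosquito batch and give the spread across the three.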